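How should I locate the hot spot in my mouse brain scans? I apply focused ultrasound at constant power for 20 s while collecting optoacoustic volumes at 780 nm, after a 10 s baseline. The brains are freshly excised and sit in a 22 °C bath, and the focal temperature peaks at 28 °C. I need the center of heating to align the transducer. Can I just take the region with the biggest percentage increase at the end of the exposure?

Yes, use the region with the largest relative increase. For each voxel, take the baseline median B, average the final second of sonication to get S, and map (S − B)/B. Mask voxels whose baseline is close to noise, smooth lightly, and use the center of the strongest patch for alignment.

That reading can fail during ablation. Once brain coagulates, it scatters more light, which probably reduces the fluence in the core. The focal signal can then decline with the power still on and end up below that of neighboring tissue. In that case you would search for interrupted heating curves in shells around the focus. Reports of the effect are mixed, so check it against histology if you ever move to ablative settings.

Your tissue reaches only 28 °C, far too cool to coagulate. Its optical properties should barely change, and the signal should follow the Grüneisen parameter upward with temperature. More gain therefore means more warming. As routine checks, see that the focus recovers toward baseline afterward and that a distant region stays level.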